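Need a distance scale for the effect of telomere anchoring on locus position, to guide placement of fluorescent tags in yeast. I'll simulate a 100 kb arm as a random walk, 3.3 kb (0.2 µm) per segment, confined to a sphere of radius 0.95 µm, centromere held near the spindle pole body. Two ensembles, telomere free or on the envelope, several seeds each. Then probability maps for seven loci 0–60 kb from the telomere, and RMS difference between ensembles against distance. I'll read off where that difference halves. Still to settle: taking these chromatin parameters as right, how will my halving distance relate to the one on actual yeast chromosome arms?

The halving distance should carry over as an approximate scale for real arms, provided positions are mapped at comparable resolution. I expect roughly 10 kb or less.

The main question is whether a 100 kb arm can represent arms several times longer. It would fail if the decay were set by total arm length. Here, though, confinement erases the chain's memory of its end. Anchoring mainly changes radial position, which relaxes over roughly 2R²/(π²b²) segments, with R the nuclear radius and b the segment length. That gives about 4.6 segments, or 15 kb, corresponding to halving in about 10 kb, with a faster fall right beside the telomere. My arm has 30 segments, so the centromere is already several decay lengths away, and moving it farther should change little.

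Real telomeres are anchored only part of the time, but that scales down the whole difference curve without changing where it halves.

I'll place reporter tags within one halving distance of the telomere, and comparison tags 50–60 kb in.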